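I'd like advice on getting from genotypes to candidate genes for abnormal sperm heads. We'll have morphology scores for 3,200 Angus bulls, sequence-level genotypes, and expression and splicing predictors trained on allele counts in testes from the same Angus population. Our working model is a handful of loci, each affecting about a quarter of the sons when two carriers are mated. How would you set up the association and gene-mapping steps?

Predictors often transfer badly between breeds, but yours come from the population you're studying.

More consequential is that only one of three classes is expected to show the outcome. A default trend test assumes that the classes form an evenly spaced ladder, and it becomes insensitive when two rungs are level.

One affected son in four implies recessive action, so carriers would score like noncarriers. Counting alleles would shrink your peaks, especially for less common alleles, and some of your handful could go unnoticed.

I would therefore use recessive association statistics in S-PrediXcan and coloc.abf, despite the predictors' being trained on allele counts. The two can still tag the same haplotype, though the method is approximate and only lightly tested.

Fit a mixed model with a genomic relationship matrix under 0/1/2, 1/0/0 and 0/0/1. From the last two, save each variant's stronger result, multiplying 1/0/0 effects by −1. Use that complete set in both tools, except at loci where the additive fit is better. Check for inflation outside the peaks, correct genes and intron clusters separately, and report significant candidates only when PP.H4 exceeds 0.8.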